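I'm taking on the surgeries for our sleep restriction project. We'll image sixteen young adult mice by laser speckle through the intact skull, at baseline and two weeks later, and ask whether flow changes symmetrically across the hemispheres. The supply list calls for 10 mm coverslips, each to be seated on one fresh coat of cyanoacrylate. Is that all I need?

Images through a single coat of cyanoacrylate, coverslipped wet, contain permanent blind patches. Each would cost me a left-right pair, and Metabond-like cement applied that way has the same fault. UV-cured NOA61 gives fewer patches and more visible surface vessels. I can't say whether curing on demand is responsible, or whether thin coats of our glue would match it. Since outcomes vary among labs, I'll compare both adhesives on surplus cadavers, scoring the hidden area blind. NOA61 goes on the order as my default, and I'll clear all bubbles under magnification before curing.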